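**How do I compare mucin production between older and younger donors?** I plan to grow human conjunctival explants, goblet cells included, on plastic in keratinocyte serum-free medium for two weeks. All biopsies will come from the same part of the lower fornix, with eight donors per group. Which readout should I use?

**Best answer**

Most people would worry about regional differences in goblet cell density, but your single biopsy site covers that.

The harder problem is that you want a production rate for something cells retain. Its abundance depends on how quickly it disappears, too. Certain flavin-based reporters in bacteria grow dimmer despite constant promoter activity, partly through degradation. Your goblet cells may do the converse, holding old mucin after synthesis ends. You could then report a difference in leftovers as an effect of age on production.

In your conditions, neither staining nor secretion proves synthesis: both can persist with MUC5AC mRNA undetectable and full-size protein barely present. Bank fresh epithelium from every donor. On days 7 and 14, measure transcript and protein of roughly 500 kDa upward against that baseline, plus mucin in lysate and medium. Compare production between ages only where these hold up, and expect to need different culture conditions.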